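A substance tested only against its absence collects credit for whatever similar material would do. On peptide arrays, lost antibody staining is read as an enzyme removing phosphate. However, a disabled enzyme can also dim many spots relative to buffer. Nobody knows why, but the buffer comparison plainly can't isolate catalysis.

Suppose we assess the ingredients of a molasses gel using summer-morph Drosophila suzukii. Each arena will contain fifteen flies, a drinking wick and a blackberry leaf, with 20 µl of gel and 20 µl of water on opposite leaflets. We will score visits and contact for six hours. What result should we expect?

Here too, the control leaves out the whole material, so general and specific effects will be added together.

- The added protein matches the raised, moist gel.
- Catalysis matches the appeal of molasses.
- Buffer matches water.
- Disabled enzyme matches a gel without food.

Expect the bait to win, whether or not molasses contributes. Plain agar can receive several times the visits that water does, with a still larger gap in contact time, although the evidence comes from one strain.

To learn what the molasses adds, put the bait opposite 20 µl of agar made with water alone. Begin with 1–2%, and choose a concentration that stays raised for six hours. Measure the blank's own draw in separate agar-versus-water arenas. Report bait-to-agar ratios with confidence intervals, and be prepared for values near one.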